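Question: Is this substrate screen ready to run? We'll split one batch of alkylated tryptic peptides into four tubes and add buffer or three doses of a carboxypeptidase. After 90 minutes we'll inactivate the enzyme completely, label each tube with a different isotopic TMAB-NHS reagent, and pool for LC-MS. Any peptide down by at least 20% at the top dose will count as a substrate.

Best answer: Most people would ask whether the enzyme could eat your control peptides after pooling, but you inactivate it first.

Consider instead the reaction that sits between your experiment and your detector. A step used to make molecules measurable can also convert them into species that the sample never held. PCR does this by a different route: strands from two splice variants pair into looped hybrids, which run as extra bands and get taken for new variants, although they are built from the real products.

Any new species from your labeling will likewise be built from the peptides you want to count, and four separately made tags needn't consume equal shares. If the top-dose tag diverted 30% of an uncut peptide and the control tag none, you would list a false substrate. The reverse could cost you a real one.

With TMAB-NHS, the known culprits are impurities that iodinate tyrosine and histidine and cyanylate cysteine. Alkylation should protect your cysteines, but does nothing for the other two. So amend the plan before running it. Add mono- and diiodination and cyanylation to the search, and by default leave all Tyr, His and Cys peptides out of quantification. Deleting just the modified hits won't work, because the unmodified peak is the depleted one. Readmit these peptides only if identical untreated aliquots, labeled with all four tags, give equal channels and negligible side products.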